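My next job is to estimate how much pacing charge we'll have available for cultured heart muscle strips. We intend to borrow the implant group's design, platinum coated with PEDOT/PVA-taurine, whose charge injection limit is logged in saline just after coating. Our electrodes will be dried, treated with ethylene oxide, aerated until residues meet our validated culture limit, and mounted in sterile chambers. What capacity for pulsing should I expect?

Leftover gas poisoning the cells is the obvious fear, and the validated aeration deals with that. Less obvious is that the logged figure belongs to an earlier stage in the electrode's life. Removing a chemical afterwards doesn't undo whatever it did while present, and restoring water to a gel doesn't guarantee restoring its behaviour. An inherited value holds only if the intervening steps leave that property alone.

For this coating they appear not to. Drying followed by ethylene oxide lowers the injection limit, although the evidence is slight and doesn't say which step is responsible. If I budget from the log, I'll overestimate our headroom. Turning up the current for a reluctant strip could then drive unwanted electrode reactions while I believed we were within bounds, and I might blame the tissue for faring badly.

I'll tell the group to expect less than the logged limit, by an amount that we have to measure. A normal-looking charge storage capacity won't excuse us, since that can initially persist despite the loss. I'll fully rehydrate sterilised electrodes in buffered saline and apply charge-balanced biphasic pulses, increasing the current until cathodic polarisation, excluding access voltage, reaches −0.6 V against Ag/AgCl. One run at the logged phase width, compared with a matching reading that I'll take on the same electrodes before they are dried, will show how much we've lost. A second at our pacing width will supply the baseline that goes with the electrodes into the culture room.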